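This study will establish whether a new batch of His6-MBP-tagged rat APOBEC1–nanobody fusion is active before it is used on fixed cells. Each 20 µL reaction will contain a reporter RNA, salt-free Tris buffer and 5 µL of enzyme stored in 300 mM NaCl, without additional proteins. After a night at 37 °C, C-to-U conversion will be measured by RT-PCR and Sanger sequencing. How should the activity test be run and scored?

The enzyme stock alone brings each reaction to 75 mM NaCl, enough that such fusions can show no Sanger-detectable editing despite being functional. We will therefore desalt the stock and score activity at 37 °C in 20 mM final NaCl, against a no-enzyme control. Because findings differ between laboratories, parallel duplicates will test 75 and 150 mM, and 20 mM at 25 °C. Blank traces there will mean neither a dead batch nor complete shutdown. The batch passes if it edits in warm, low salt; otherwise we will troubleshoot protein, RNA and primers.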